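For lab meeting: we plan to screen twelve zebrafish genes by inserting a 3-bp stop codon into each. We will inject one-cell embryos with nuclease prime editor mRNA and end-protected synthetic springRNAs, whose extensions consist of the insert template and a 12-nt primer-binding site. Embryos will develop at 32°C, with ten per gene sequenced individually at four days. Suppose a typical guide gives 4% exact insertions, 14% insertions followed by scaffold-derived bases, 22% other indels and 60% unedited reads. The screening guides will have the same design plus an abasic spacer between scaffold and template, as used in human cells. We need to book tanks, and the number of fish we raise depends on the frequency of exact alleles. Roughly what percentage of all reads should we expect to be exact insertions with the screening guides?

What is the tempting estimate? If the spacer stops reverse transcription at the end of the template and every scaffold-containing insertion becomes exact, I get 4% + 14% = 18%. That requires both a clean stop and equally successful repair of the shorter product.

Will the stop work in fish? Probably, since stalling at an abasic site is mainly a property of the polymerase and template. Temperature, end protection and primer-binding length are unchanged, so I have no reason to adjust for them. Reverse transcriptase can, however, add a base opposite an abasic site, which would still spoil an exact insertion.

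Does preventing a wrong product create the right one? This is the step I cannot support from the figures. A springRNA has no homology arm, so end joining must capture the new overhang, preserve all three bases and leave the other end intact. The 14% shows that longer extensions get captured, but says little about a bare three-base overhang. Some of those reads may also carry junction damage that the spacer would not prevent.

Could the scaffold-derived tail even be helping? It might buffer the insert against trimming, and some existing exact alleles may be trimmed read-through products. Early zebrafish embryos rely heavily on polymerase theta-mediated joining, which uses microhomology and often discards terminal bases. Results in human cells, where classical end joining is more prominent, need not transfer. Scaffold reads could therefore disappear into the indel or unedited classes, giving cleaner-looking insertions with few additional exact alleles.

What would I tell the lab? I would expect roughly 5% of all reads, essentially the present level, and book tanks on 4%. That is a judgment: I am fairly confident the yield will fall short of 18%, but much less sure that there will be no useful gain. Before reducing the booking, I would inject one or two guides with and without the spacer into sibling embryos and compare exact insertions as a fraction of all reads at four days.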